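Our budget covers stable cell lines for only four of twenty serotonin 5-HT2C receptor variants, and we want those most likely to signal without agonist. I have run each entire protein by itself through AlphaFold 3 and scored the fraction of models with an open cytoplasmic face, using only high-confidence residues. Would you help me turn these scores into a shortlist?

Recompute the scores before choosing. AlphaFold 3 can wedge a receptor's disordered C-terminus into its G protein cavity, so your ranking may reward tail insertion. Scoring only confident residues leaves that distortion in place.

End all twenty inputs and wild type at one site just after helix 8, then generate about 100 new models each, checking that this helix still folds. Compare old and new scores to learn how much the tail mattered. Shortlist variants that remain more open than wild type, and let basal signaling assays decide whether they are active.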